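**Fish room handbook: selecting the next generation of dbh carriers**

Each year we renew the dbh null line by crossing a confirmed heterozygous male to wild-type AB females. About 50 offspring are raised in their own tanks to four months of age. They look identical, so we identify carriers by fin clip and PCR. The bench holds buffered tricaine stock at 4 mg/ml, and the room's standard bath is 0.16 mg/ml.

1. Read the parents' genotypes on the tank label. Groups that could include adult dbh homozygotes need 0.08 mg/ml throughout, because those fish often die after the standard bath. Here the mothers are wild type, so every offspring has a working copy. No problem has been reported for heterozygotes, and the standard bath applies.
2. Combine 8 ml of stock with 192 ml of system water to obtain 0.16 mg/ml. Halving it would slow induction with no known benefit.
3. Anesthetize fish individually so that none is left soaking. Clip when the fish has tipped over and ignores a gentle pinch of the tail, with regular gill movement, since these signs indicate a suitable depth.
4. Move it directly to a labeled tank of fresh system water to end the exposure. Flush the gills if breathing falters.
5. Confirm normal swimming, then revisit that afternoon and the next morning to catch delayed trouble.
6. Run the PCR and retain the carriers. Expect about half, because the father passes the allele to half his offspring.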